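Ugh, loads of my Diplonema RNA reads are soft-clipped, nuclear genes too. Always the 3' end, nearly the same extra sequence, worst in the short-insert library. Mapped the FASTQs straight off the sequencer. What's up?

That's almost certainly adapter read-through. When an insert is shorter than the read, the sequencer carries on into the adapter, and the aligner clips it off. That explains the shared 3' sequence, the nuclear genes and the short-insert library being worst. Your data should be fine after trimming.

1. Run FastQC on the raw files and look at Adapter Content. A curve rising towards the read end confirms it and usually identifies the adapter family.
2. Trim with fastp, adding --detect_adapter_for_pe for paired reads and --length_required 30. Process both mates together so they stay in sync. Cutadapt works equally well if you supply the adapters from your kit's documentation.
3. If the run was on a NextSeq or NovaSeq, make sure poly-G trimming is on, since two-colour instruments call missing signal as G. Leave general poly-X trimming off to preserve real A and U tails.
4. Remap a million reads from the worst library and compare clipping before and after. If it drops sharply, process all the libraries the same way and redo any counts, because some short inserts probably failed to map at all.

If a common sequence survives, extract the most frequent clips and compare them with your kit's oligos, then give the match to Cutadapt explicitly. Remember that IGV displays reverse-strand reads reverse complemented, so their adapter appears on the left.

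Some clipping should remain in Diplonema. Nuclear mRNAs carry a spliced leader at the transcript's 5' end, and mitochondrial reads mapped to the genome clip at module junctions and added U tracts, so keep soft clipping enabled. The short-insert mates will also overlap heavily, so count fragments rather than individual reads.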